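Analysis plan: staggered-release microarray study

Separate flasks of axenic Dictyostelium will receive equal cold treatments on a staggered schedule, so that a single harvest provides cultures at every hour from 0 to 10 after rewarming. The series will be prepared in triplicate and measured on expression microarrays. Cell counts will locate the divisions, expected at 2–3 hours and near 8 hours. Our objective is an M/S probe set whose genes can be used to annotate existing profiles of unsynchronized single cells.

Selecting probes that are brightest around the first division would risk annotating G2 cells as M/S. Staggered flasks and arrays do not alter the biology: that division poorly reflects unperturbed M/S expression, growth genes peak at 3 hours, and M/S transcripts peak before the next division is visible.

The primary contrast will therefore be the 5–7-hour flasks minus the 3-hour flasks. The 0–2-hour flasks will not enter it.

Because this contrast has not been benchmarked, we will check the windows before fixing them. Normalized, unlogged intensities will be expressed as percentages of each gene's total across the series. Genes whose maximum exceeds their median by over 1.5 median absolute deviations will be assigned to their peak hour. Hypergeometric overlap with single-cell cluster markers (AUC above 0.8), among genes measured on both platforms, will determine the final windows.

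Selected genes must peak in the M/S window and significantly exceed the reference. The set should decline by the second division and not be mainly ribosomal. A PCNA reporter will provide validation independent of the clusters.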